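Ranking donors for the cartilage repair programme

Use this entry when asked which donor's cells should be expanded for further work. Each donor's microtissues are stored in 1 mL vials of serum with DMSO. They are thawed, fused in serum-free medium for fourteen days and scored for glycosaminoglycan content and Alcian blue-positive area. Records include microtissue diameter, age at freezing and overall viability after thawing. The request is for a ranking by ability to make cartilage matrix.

Protect the microtissue surfaces first, or the ranking may partly reflect thawing injury. Direct dilution into serum-free medium can kill outer cells and leave lasting, matrix-poor seams. Good overall viability does not exclude this, because surface cells are a small minority.

1. Thaw at 37 °C and wash each vial's contents in 10 mL of warm, DMSO-free medium containing 90% serum. This removes DMSO while protein stays high.
2. Soak in warm 50% serum and then 10% serum, for five minutes each, before washing into serum-free medium. Gradual reduction is thought to prevent oncotic shock.
3. Locate dead cells by confocal live/dead imaging, with an ethanol-killed control. Replace batches with dead surfaces, since they could make a good donor look poor.
4. Fuse age-matched microtissues at 2% oxygen, because age and oxygen also affect the joints.
5. Inspect the interfaces before ranking, so that seams are not mistaken for weak matrix production.

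The evidence covers few donors, and the mechanism is unproven. Pilot this alongside directly diluted and never-frozen material from one donor.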